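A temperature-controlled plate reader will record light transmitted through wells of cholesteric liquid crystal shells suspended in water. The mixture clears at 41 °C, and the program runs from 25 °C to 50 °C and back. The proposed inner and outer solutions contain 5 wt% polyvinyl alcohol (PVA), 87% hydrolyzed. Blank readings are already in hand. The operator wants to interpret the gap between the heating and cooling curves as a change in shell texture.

Use PVA of at least 98% hydrolysis, at 5 wt%, on both sides of these shells. The reason follows from what generates the signal.

In a dilute well, blank-corrected attenuation is approximately A = Ns + D, where N counts intact shells, s is the contribution per shell, and D comes from remnants. A difference in A isolates texture only if N and D stay fixed.

With 80–89% hydrolysis, N can hold steady on heating, then collapse within seconds as the isotropic liquid becomes cholesteric again. The reader would record destruction as apparent hysteresis. Acetate groups may enter the isotropic liquid and be expelled on reordering, exposing the interface, although this explanation is untested.

Highly hydrolyzed PVA preserves N. It also affects s by suppressing most or all of the anchoring switch near clearing. Expect s to differ after cooling anyway, because survivors develop disordered fans.

Support for this choice is qualitative and limited to one mixture family. Film an aliquot through the same program under a microscope, and confirm that N(after)/N(before) is close to one before interpreting the curves.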